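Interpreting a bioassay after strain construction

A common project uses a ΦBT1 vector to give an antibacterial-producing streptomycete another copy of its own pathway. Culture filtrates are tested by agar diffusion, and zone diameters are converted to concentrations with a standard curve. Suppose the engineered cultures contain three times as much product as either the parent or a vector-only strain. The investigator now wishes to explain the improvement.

Whatever the integrase or assay, insertion away from the native locus alters two things: how many clusters the cell has and where they lie. A vector-only strain cannot tell these apart. The deciding control carries one cluster, at the new site alone. Such a strain may equal the two-copy strain, even when the gain is severalfold, or may simply produce at the parental level.

To make it, delete the resident cluster and show that the product disappears. The deletion should, if possible, span everything on the construct, because any regulator or resistance gene left behind will be present twice. Introduce the construct into both mutant and parent, using DNA cloned from that parent or sequenced to exclude differences. Establish the number and positions of insertions with Southern blots of pulsed-field gels and junction sequencing. Then grow several independent clones of each type together with the parent and vector-only strain, and compare the full spread of concentrations.

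With E for the vector-only titer, R for the relocated copy and D for two copies, the gain divides as follows:

D − E = (R − E) + (D − R)

The first term measures relocation, and the second measures the benefit of retaining the native copy. Dosage is supported when R is near E and D is above both. Relocation is sufficient when R is near D, although a precursor shortage could be limiting both strains. Values between these point to a shared contribution. Complete the work with a time course of biosynthetic, regulatory and resistance transcripts, remembering that either cause can raise them.

Location remains an alternative to exclude. Support for it in native producers is thin and laboratories disagree, so test each background. Until then, attribute the gain to the integrated cluster and leave its mechanism open.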